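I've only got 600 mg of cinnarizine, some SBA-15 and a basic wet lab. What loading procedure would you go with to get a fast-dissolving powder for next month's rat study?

I'd use incipient wetness impregnation at 20% w/w. It wastes very little drug, needs only a vial, pipette and spatula, and leaves enough spare pore space to discourage crystallization, which cinnarizine is prone to. Start with 50 mg of drug and 200 mg of SBA-15 before committing the rest.

Dry the silica at 120 °C for a few hours, making sure it is the calcined, template-free material. Dissolve the drug in dichloromethane at about 50 mg/mL in a fume hood. Add roughly 150 µL at a time, working it in with the spatula and letting the solvent evaporate between additions. The powder should never become a paste. Rinse the drug vial onto it, then dry at 40 °C for 24–48 hours, preferably under vacuum. If you'd rather avoid dichloromethane, use a more dilute acetone solution and more additions. If the portions prove too fiddly, slurry everything together and evaporate, accepting more risk of surface crystals. For that route, boiling off ethyl acetate at atmospheric pressure may reduce the risk by keeping the drug dissolved longer, but check crystallinity and degradation on a small portion first.

Assay the loading by extracting a weighed sample into methanol and measuring UV absorbance near 250 nm. If you can borrow instrument time, check residual solvent and run XRD or DSC. A melting peak near 120 °C means external crystals, in which case drop to 15%. Compare dissolution with the raw drug in dilute acid, then shift to pH 6.5, since cinnarizine dissolves fairly well in acid but can precipitate at intestinal pH. If it falls out quickly, try HPMC in the dosing vehicle.

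Once the trial passes, load 400 mg onto 1.6 g of silica, keeping 150 mg for standards and a crystalline control. At 10 mg/kg, a 300 g rat needs only 15 mg of powder, so that should be ample. Make it a week or two ahead, store it over desiccant and recheck dissolution before the study. Suspend each dose immediately before gavage, or use minicapsules, because the drug starts releasing and can crystallize once wet.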